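Freshly crushed basalt can yield more to chemical extraction than basalt that has weathered for months, probably because crushing exposes reactive surfaces that leaching later removes. Subtract the fresh yield to estimate new weathering products, and the answer may be negative. Preparing a reference can give it the very property that the experiment is supposed to produce.

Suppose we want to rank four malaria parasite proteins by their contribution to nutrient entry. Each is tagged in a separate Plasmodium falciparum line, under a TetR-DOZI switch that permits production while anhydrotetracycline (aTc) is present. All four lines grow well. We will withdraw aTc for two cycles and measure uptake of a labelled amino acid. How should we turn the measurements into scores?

Any score needs a starting point, and the handiest one here has been altered in the making. A change already built into the baseline gets deducted from the answer. Engineering is our crushing: a line on aTc may already transport poorly, probably because production isn't fully restored. Scored against itself, an important protein could come last.

The rock's background shifts with time, whereas our concern is a defect shared by both arms, so we need an unengineered reference. Healthy growth can conceal that defect, and equal uptake with and without aTc cannot show that normal protein levels are unnecessary. Assay the unmodified parent in both conditions at the same stage. Score every arm as initial uptake per cell relative to that parent, and investigate any line that starts low before ranking its protein.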